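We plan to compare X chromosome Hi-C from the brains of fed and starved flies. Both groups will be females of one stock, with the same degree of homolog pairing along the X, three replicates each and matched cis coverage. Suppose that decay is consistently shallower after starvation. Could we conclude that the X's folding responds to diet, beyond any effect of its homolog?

You're reading a change in shape from something that has a physical partner, and losing a partner can reshape what remains. That complicates comparisons with the male X, since simulated unpairing alone flattens decay, probably by leaving a more flexible fibre.

For that explanation to work, though, pairing must differ between the groups. Both of yours have two X chromosomes, paired to the same degree, so lost pairing cannot account for the shift.

Yes, the ordinary reading would hold. Balance each chromosome separately without the first two diagonals, fit median contacts over 50–375 kb, and report a shift that exceeds replicate variation as a folding response to diet.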